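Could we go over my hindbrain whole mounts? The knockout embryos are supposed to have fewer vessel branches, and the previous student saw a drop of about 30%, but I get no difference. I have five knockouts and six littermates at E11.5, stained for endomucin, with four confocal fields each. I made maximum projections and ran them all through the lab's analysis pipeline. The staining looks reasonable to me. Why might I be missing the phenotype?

My first suspect is the maximum projections. The hindbrain has radial vessels running in from the pial side and a subventricular plexus where they branch. Projecting the whole stack superimposes these layers and turns crossings into false junctions, which can bury a 30% difference. I'd work through the possibilities in this order:

1. The projection may include too much depth. Reproject only the slices containing the subventricular plexus, with the ventricular side identified consistently, and count the radial vessels separately. Use local substacks if the mount is tilted.
2. The pipeline may not suit your images. Overlay its skeletons on the originals and look for spurs, merged neighbours and missed faint vessels. Check the pixel size, then tune thresholding and pruning on coded images and apply the same settings throughout.
3. Your fields or stages may differ from the student's. Branching varies with position and changes quickly at this age, so use matched regions on either side of the midline, avoid edges and tears, and compare somite counts or limb morphology. Check whether they used E12.5, a common stage for scoring this plexus.
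4. The animals may differ. Regenotype the embryos and ask whether the background has changed or heterozygotes are among your controls. For a conditional line, confirm deletion and any tamoxifen schedule.
5. The sample may be too small. Average the four fields per embryo and calculate the confidence interval for the difference. If it includes a 30% drop, your result is inconclusive.

The quickest test is to count branch points by hand, blinded, in the plexus slices of your existing stacks. If the difference appears, the problem is the projection or pipeline. Also run the student's original images through your workflow, if you can find them. Recovering their effect would point towards your samples or acquisition.

If careful manual counts still show nothing, collect stage-matched embryos from at least three litters, sizing the experiment from your observed variance. The original estimate may simply have been too high.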